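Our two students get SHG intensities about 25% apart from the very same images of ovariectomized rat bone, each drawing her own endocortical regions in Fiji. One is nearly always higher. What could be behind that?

Most likely they place the marrow boundary differently. Marrow gives almost no SHG, so a region containing one fifth marrow reads about 20% low, enough to explain your gap. Ovariectomy makes this easier, because the endocortical surface becomes scalloped and ambiguous. They may also draw to different depths, mixing endocortical lamellae with older cortex, or one may avoid pores and dark patches. If these are thin undecalcified sections, the higher reader may be including deep osteoid, which can form a rim brighter than mineralized bone.

The other candidate is Fiji handling. Converting to 8-bit after adjusting contrast, subtracting background differently or ticking "Limit to threshold" can each produce a consistent offset.

To tell these apart, have them save their regions for five images, swap them and measure on the raw files. If the difference follows the regions, overlay the outlines to see where they disagree. If identical regions give different values, compare their steps with the macro recorder.

For the fix, trace the surface on autofluorescence or transmitted light if available, then have one macro generate a fixed band, say 5 to 55 µm into the bone. If they disagree over a bright rim, check it against a mineral map of the same section, such as a backscattered electron image, and measure from the mineral edge. Agree on rules for pores and trabecular junctions, and use identical display settings, since contrast shifts the apparent edge. Recheck on ten blinded images, aiming for agreement within about 5 to 10%.

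If an offset persists, have one student measure everything, or average both students' readings of every image. Never split sham and ovariectomized animals between them.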